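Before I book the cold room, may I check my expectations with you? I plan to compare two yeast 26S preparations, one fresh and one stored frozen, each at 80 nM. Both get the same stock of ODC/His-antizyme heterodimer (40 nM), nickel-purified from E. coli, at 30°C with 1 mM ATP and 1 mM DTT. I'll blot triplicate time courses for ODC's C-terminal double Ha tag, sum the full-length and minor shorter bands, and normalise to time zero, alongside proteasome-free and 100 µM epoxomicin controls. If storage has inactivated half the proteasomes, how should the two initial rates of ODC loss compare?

The comparison depends on whether the rate is proportional to active proteasome concentration. You would have 80 nM against an effective 40 nM, with only 40 nM substrate, so saturation deserves a look. If binding were very tight and the inactivated particles no longer bound ODC, both preparations could capture nearly all the substrate at once and give similar rates. That would require a half-saturation constant in the low nanomolar range. As a rough estimate, I would expect hundreds of nanomolar or more for a ubiquitin-independent substrate like this. Even at 100 nM, a simple binding calculation moves the ratio only from 0.5 to about 0.6. If inactive particles still bind normally, they take their share of substrate and the initial ratio stays near 0.5.

I also considered the shorter bands. Since they retain the C-terminal tag, they probably lack part of the N-terminus, where yeast ODC carries its degron, and they may be degraded slowly or not at all. But they are minor, and both reactions receive the same stock. A resistant fraction of 10%, for example, would lower both normalised initial rates by 10% and leave their ratio untouched. It would mainly show up as a plateau late in the time course.

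Finally, a contaminating protease could clip off the tag and add background loss to both reactions, pulling the ratio towards one. That would need to be a substantial part of the total loss, and your proteasome-free and epoxomicin controls should reveal it.

You should expect the frozen preparation to remove ODC at about half the initial rate of the fresh one. Take the slopes from the early part of each curve, roughly the first 20 to 30% of loss, and subtract any proteasome-free background. You can go ahead and book the cold room.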